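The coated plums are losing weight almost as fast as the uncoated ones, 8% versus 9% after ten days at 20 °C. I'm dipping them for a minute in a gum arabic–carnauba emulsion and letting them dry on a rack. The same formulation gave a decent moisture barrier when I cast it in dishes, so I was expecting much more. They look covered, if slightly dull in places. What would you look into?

I'd first check whether the coating is continuous. Plums have a water-repellent wax bloom, so an aqueous emulsion can pull back into patches as it drains and still look covered once dry. Add food dye to some emulsion, dip a few plums, and inspect them with a hand lens while draining, once dry and two days later.

These are the causes I'd consider, in order:

- Poor wetting will show as beads or bare islands. Gently rub off the bloom, rinse and dry, then try 0.05 to 0.1% Tween 80 in the dip. Two thin coats, dried between, should help more than a longer dip.

- Cracking or poor film formation will show as fissures, flakes or powder in the dull areas. Both ingredients are brittle, and the fruit shrinks beneath them. Try glycerol at 10 to 20% of the gum weight, keeping it low because it increases permeability. If you dried the cast films warm, retest them dried at 20 °C.

- The layer may be intact but too thin. A dip often leaves only a few microns, far less than a cast film, on skin that is already a good barrier. Gum arabic also becomes more permeable against moist fruit. Raise the total solids and the wax fraction.

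- Water may be escaping through stem scars or damaged skin, often with local shrivelling. Seal the scars on a few coated plums with petroleum jelly and see whether their loss drops.

For the next run, compare uncoated fruit, your current dip, and one and two coats with surfactant on wiped fruit. Include a wiped, uncoated group, since removing bloom can itself increase water loss. Use at least ten similar plums per group, mix their shelf positions and record humidity. Take starting weights only once the coating is dry, or its water will count as fruit loss. Three or four days of daily weighing should rank them.

If even a continuous double coat barely helps, try a commercial carnauba fruit wax, checking for fermented flavours from restricted gas exchange.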